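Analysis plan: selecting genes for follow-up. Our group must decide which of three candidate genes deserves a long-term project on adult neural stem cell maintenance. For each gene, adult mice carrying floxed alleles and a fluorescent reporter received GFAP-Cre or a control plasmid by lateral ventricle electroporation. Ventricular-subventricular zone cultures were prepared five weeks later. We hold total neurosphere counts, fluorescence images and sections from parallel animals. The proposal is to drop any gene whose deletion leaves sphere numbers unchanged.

Counts like these arise almost entirely from cells that never received Cre. Adult ventricular electroporation chiefly reaches the ependymal layer, while the sphere-forming lineage escapes and grows with its genes intact. Even an essential stem cell gene could therefore leave counts unchanged, so no candidate will be dropped on that basis.

We will first confirm delivery in the sections and rescore the images against a size threshold fixed in advance, excluding clusters of five to ten cells. If none of N spheres is fluorescent, we will report 3/N as the approximate 95% upper bound on the labeled fraction, ignoring animal variation. Missing fluorescent spheres will not show that a gene is required, since they are also expected to be missing without any deletion.

Genes will instead be ranked after tamoxifen induction in floxed GFAP-CreERT2 reporter mice, against induced controls lacking floxed candidate alleles. We will verify deletion, test self-renewal by passaging, and note that deeper astrocytes also recombine. Since evidence on the delivery problem is sparse, we will first pilot both routes in about three control mice each.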